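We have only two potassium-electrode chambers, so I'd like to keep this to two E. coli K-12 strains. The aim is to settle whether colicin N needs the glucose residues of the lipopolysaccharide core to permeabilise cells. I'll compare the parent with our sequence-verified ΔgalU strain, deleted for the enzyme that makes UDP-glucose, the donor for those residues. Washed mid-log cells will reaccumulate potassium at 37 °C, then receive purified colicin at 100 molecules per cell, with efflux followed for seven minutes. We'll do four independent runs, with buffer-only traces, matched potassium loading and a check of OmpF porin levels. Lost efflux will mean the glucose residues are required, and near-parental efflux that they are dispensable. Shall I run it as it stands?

If the glucose residues are required and the mutant lacks them, I expect efflux to disappear. If they are dispensable, I expect near-parental traces. Both readings depend on what the deletion actually does to the core.

Could efflux vanish for an unrelated reason? Poor potassium loading, spontaneous leakage and reduced OmpF are the obvious routes, and the planned controls cover them. Truncation also removes the sugars attached beyond glucose and can reduce inner-core phosphorylation, so a loss would show dependence on the glucose-containing core without proving direct binding to glucose.

Could efflux persist even though glucose is required? That would take some remaining glucosylated core. Sequencing establishes that galU is gone, but not that UDP-glucose is. K-12 also has GalF, a related protein with weak activity in the same reaction, and the core glucosyltransferases are still intact. I can't assume that a small residual supply would go unused.

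Would a trace matter? A cell carries roughly a million lipopolysaccharide molecules, so even one percent retaining glucose gives ten thousand potential receptors for a hundred colicins. Since very few pores can drain a cell's potassium, seven-minute traces could look close to parental. I don't know that this strain retains that much, but none of the controls tests it, and a routine gel could miss it. I could therefore get four consistent runs and wrongly call the residues dispensable.

Deleting waaG avoids that ambiguity. It encodes the transferase that adds the first core glucose, on which the others are built, so the block holds whatever the donor supply. It also needs no extra chamber.

I wouldn't run it as it stands. I'd compare the parent with a verified, nonpolar ΔwaaG strain in place of ΔgalU, keeping the same loading and OmpF checks. Retained efflux would then support dispensability, while lost efflux, with those checks satisfactory, would mean that the glucose residues or core features depending on them are required.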